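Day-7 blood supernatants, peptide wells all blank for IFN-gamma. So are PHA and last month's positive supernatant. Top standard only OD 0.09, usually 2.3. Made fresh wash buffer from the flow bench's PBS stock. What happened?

My best bet is sodium azide in the flow bench's PBS. It's a common preservative in flow buffers and inhibits HRP, so washing with it can blank the whole plate. With the standard and last month's positive both flat, the ELISA has failed, and your cultures may be fine.

Check the label or ask whoever made the stock. For a quick test, dilute a little HRP conjugate in the suspect buffer and in known azide-free PBS, then add a few microlitres of each to 100 µL of TMB. If only the clean one turns strongly blue, the buffer is responsible. If neither does, try fresh conjugate and TMB. If both do, suspect an omitted or wrong detection antibody or conjugate, or a coating error, although carryover azide is worth excluding anyway.

Remake the wash buffer with azide-free PBS and 0.05% Tween 20, replace any diluents made from that stock, and flush the washer and bottles. Run a strip with standards, a blank and the old positive before using more samples. Once the top standard is back near 2.3, repeat the supernatants on a fresh plate, keeping them frozen until then.

If you have no supernatant left and the plate hasn't had stop solution, wash it thoroughly in clean buffer and repeat the conjugate and TMB steps. Treat anything you recover as qualitative.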